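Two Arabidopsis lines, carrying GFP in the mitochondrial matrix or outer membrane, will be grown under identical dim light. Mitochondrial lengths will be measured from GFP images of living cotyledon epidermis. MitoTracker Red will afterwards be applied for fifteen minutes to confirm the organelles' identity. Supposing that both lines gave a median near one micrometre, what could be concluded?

Model answer: Bright light elongates epidermal mitochondria, but these plants stay in dim light. More interestingly, every specimen receives a label, yet the result will be called normal. Labels can alter living structures, as when a genetic line used to mark fly neurons apparently shortens their branches, possibly through toxicity. To do so, however, a label must be present before the measurement ends.

MitoTracker Red can make Arabidopsis mitochondria look larger and longer than protein markers do, so native length requires unstained reporter plants. These plants are still unstained when measured, and later staining cannot change a recorded image. The two differently targeted reporters also agree. Report about one micrometre as the normal median for this tissue and lighting.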